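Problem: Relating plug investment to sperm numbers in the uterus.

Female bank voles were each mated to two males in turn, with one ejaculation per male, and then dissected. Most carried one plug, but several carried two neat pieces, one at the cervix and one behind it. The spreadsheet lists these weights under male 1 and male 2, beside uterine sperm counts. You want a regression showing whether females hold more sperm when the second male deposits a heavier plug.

Repair the predictor before fitting anything. A plug can part cleanly within the second male's deposit, leaving some of his material in the cervical piece along with his rival's. The rear weight then understates his plug, and the cervical weight overstates the first male's remainder by the same unknown amount, which can distort your slope.

1. Relabel the weights by position and keep their total.
2. Enter both males' masses as missing for the two-piece cases and any other suspected mixtures. Omit these from the regression and report how many there were.
3. Obtain a new predictor by resting each male for at least a week and weighing his plug from a single mating. Seminal vesicle mass will also serve, once you have checked that it predicts single-male plug mass in your colony.
4. Regress sperm count on that measure of his usual plug size, restoring the omitted females.

Intact plugs usually come from the second male, although only isotope labelling can exclude fusion. The evidence on mixing is too thin to supply a correction factor.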